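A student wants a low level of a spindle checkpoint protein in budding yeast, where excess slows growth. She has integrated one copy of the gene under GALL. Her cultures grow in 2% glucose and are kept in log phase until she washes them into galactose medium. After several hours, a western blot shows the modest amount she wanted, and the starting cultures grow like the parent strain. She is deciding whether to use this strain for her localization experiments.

1. What should she do first?

She should match the promoter to her pre-induction medium. Hers contains glucose, so she can proceed with GALL.

2. When would GALL be a poor choice?

It would be risky with raffinose pre-growth. There it leaks more than the much stronger GAL1, probably because losing one of two paired Gal4 sites weakens Gal80 repression.

3. Why does that concern not apply here?

Glucose maintains Mig1 repression until the wash, and low induced expression is her goal. She can keep the strain and image it with her usual uninduced control.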